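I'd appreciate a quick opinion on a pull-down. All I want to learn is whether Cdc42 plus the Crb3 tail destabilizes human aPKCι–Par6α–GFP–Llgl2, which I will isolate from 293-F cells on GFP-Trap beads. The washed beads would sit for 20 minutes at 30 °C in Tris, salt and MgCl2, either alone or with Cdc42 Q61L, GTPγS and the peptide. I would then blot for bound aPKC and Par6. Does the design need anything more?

Your design is fine. This complex needs an Mg-ADP preload when you are timing regulated release in ATP, because ATP on its own drives off most of the aPKC–Par6 within minutes. Your reactions contain no ATP, so that background doesn't arise. Expect Cdc42 and the peptide to remove about half of the bound aPKC–Par6 under your conditions. Add the regulators directly, normalize the remaining bands to GFP–Llgl2, and read a drop relative to the buffer-only beads as destabilization of the complex.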